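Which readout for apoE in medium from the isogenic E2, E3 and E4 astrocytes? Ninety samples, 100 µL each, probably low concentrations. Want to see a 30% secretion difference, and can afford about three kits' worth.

I'd use a sensitive sandwich ELISA for total human apoE, such as Mabtech's, after confirming that it detects all three isoforms equally. An isoform bias could easily mimic your 30% difference.

Ninety samples in duplicate plus standards take 228 of your 288 wells, leaving 60 for a pilot and controls if you buy strip plates. First test pooled medium from each genotype at 1:3, 1:10 and 1:30, alongside unconditioned medium and equal spikes of recombinant E2, E3 and E4. At 1:3, duplicate 100 µL wells need about 75 µL of sample, including spare.

Balance genotypes across plates, put the same pooled control on each, and normalise to cell number or cellular protein. Use low-binding tubes and avoid repeated thawing, because apoE sticks to plastic. Your power comes from independent differentiations: with 20% variation, allow roughly eight to ten per genotype, ideally across more than one clone.

If the pilot is near the detection limit, MSD or AlphaLISA needs less sample and so less dilution, provided you have the reader. Otherwise, condition fresh medium for 48 to 72 hours in a smaller volume. A matched antibody pair is cheaper if you expect many more samples, while targeted mass spectrometry of a shared peptide is the best check if the isoforms recover unequally.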